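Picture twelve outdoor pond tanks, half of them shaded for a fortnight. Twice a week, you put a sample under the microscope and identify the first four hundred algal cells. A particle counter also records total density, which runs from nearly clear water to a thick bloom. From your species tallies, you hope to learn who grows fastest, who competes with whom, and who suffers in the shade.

Those tallies are proportions, just as sequencing reads are. You would naturally regress changes in log-ratios per day on the preceding proportions and shading. That is a relative Lotka-Volterra fit, and it quietly holds total density constant.

Now, which estimates does the bloom endanger? Most people vote for competition, because density multiplies that term alone. Yet the growth rates are the ones that can stop matching an absolute fit altogether. Competition comes through fairly well, and the imposed treatment comes through best. Perhaps the intercept soaks up the missing density, though that explanation is untested.

So take your counter readings, divide by their mean, and find the variance. If you get about 1 or more, don't name a fastest grower from the tallies.

The mathematics carries over to algae, but the evidence is thin and comes from mice. Test it by multiplying proportions by scaled density and fitting log-abundance changes too. Use ridge both times, subtract the reference alga's coefficients from the absolute fit, and correlate growth, competition and shade separately.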